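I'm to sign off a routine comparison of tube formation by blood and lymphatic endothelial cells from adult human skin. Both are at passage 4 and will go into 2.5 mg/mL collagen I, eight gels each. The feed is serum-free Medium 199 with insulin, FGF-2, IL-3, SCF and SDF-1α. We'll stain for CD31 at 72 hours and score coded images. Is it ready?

Most people would ask whether primary cells have been cultured too long, but passage 4 is comfortably early for this assay.

What bothers me is that two lineages get a recipe worked out for just one. When candidates have different needs, uniform conditions put them at unequal distances from their best, and that distance gets read as ability. Enzyme screens show this. Adding glutathione accelerates some fungal glutathione transferases on a test ester while making others undetectable, probably by competing for the ester's site.

Our feed is the blood endothelial one, so the lymphatic cells stand to lose. In fact, they're known to give mainly cords in it, and the cords appear to disassemble. Excess contractility and regression signals are suspected, though unproven. We'd report a weak lineage on the strength of an unsuitable medium.

So it isn't ready. I'll keep the factors-only gels and add a second set for both lineages, with 10 µM forskolin, 100 µM IBMX, 10 µM SB239063 and 10 µM tubacin. The drugs go in straight after the 30-minute polymerization, and again with fresh factors at 48 hours. That gives branched lymphatic networks with open lumens by 72 hours, without VEGF-C or phorbol ester. The size of the gain isn't established, so I'll measure tube area at preset positions and verify lumens by confocal sectioning.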